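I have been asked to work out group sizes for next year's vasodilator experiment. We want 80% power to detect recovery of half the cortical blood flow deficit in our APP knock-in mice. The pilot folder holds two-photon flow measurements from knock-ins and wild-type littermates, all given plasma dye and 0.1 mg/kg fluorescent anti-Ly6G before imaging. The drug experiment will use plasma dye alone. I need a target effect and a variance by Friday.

The obvious move is to halve the pilot's genotype gap. But even this non-depleting antibody dose can raise flow in amyloid mice, probably by loosening stuck neutrophils, while wild-types have few stalls to release. That gap is probably partly rescued already, so I would set too small a target and order too many mice.

I will take the gap and variance from antibody-free recordings instead. Since the evidence is thin and labs disagree, I will then inject both genotypes with label or vehicle and check whether our knock-ins respond more.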